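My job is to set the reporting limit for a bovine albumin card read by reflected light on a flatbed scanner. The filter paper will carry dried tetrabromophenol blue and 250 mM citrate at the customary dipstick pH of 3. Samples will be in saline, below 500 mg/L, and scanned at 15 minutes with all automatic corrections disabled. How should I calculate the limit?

Software could distort the colours, but its corrections will be off.

Any limit I calculate, though, belongs to a formulation inherited from another format. For reasons still unclear, an indicator's traditional acidity can suppress its response once it's dried on paper. The detection limit is 3.3 times the intercept's standard deviation divided by the slope magnitude, so a shallow line at pH 3 would raise it, and I'd write off samples we could have measured.

On backlit filter paper, this dye can give two to three times the slope at pH 4, despite the argument for a yellow blank. I suspect a gain by reflection too, but its size needs measuring. I'll scan triplicate calibrations at pH 3, 4 and 5 together, drying the dye and buffer separately. Since excess buffer can flatten the response, I'll also compare 10, 100 and 250 mM citrate, rechecking the pH after any large change. I'll report the limit for the most sensitive condition that stays linear to 500 mg/L.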